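A haematologist would expect gently isolated neutrophils to register as neutrophils. Yet even mild handling makes these white cells discharge myeloperoxidase, the enzyme by which some analysers identify them. Weakly stained cells are then assigned to the monocytes, although the instrument's nuclear measurements remain sound.

Microglia, the immune cells of the brain, offer a second case. When they develop without the actin regulator Arp2/3, some show little of their usual CD11b marker, for reasons still unknown, and risk exclusion during sorting. What the cases share is that a change in condition looks like a change in identity.

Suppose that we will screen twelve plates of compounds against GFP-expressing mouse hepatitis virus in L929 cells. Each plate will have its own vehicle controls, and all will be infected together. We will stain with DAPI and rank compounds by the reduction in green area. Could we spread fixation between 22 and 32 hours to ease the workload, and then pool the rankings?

This schedule lets damage accumulate for different periods, and the more a marker is eroded by damage, the more affected cells it misses.

| Case | Disturbance | Marker lost | Error |
|---|---|---|---|
| Neutrophils | Isolation | Myeloperoxidase | Called monocytes |
| Microglia | Gene deletion | CD11b | Excluded |
| L929 cells | Lethal infection | GFP | Called uninfected |

GFP falls rapidly after its peak at about 20–24 hours, leaving some syncytia attached but dark. Vehicle controls probably fade first, so normalising to them won't rescue the late plates, whose compounds may look unfairly weak.

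Stagger the infections too, so that every plate is fixed at the same age, at or just before the peak in a pilot time course. Then, like the haematologist, turn to the nuclei. Identify syncytia as DAPI clusters regardless of GFP, validating the cutoffs on hand-marked examples and equally dense uninfected wells. Pool the rankings only with syncytia, GFP area and cell number reported for each well.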